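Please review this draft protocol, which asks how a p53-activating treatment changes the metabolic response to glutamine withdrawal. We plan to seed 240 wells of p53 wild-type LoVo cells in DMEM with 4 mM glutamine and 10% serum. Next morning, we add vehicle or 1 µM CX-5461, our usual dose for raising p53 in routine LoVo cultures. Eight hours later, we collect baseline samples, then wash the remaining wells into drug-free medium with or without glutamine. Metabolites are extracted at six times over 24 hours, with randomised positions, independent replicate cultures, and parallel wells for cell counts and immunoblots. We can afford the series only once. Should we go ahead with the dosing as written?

Your dose already raises p53 in this line, so the first issue is whether it will do so on this schedule. CX-5461 inhibits ribosomal RNA synthesis within about an hour, and p53 normally turns over in tens of minutes, so it accumulates within a few hours once its degradation slows. Eight hours should cover both that rise and the induction of its targets. Moving to wells is unlikely to make the drug limiting, since a millilitre at 1 µM supplies billions of molecules per cell at ordinary densities. You also treat in complete medium, so glutamine withdrawal cannot interfere with the initial induction.

The washout deserves more thought, because the same rapid turnover could let p53 fall early in your 24-hour series if the stress disappeared. However, CX-5461 also causes DNA damage and replication stress, which outlast the free drug, and my recollection is that its transcriptional block reverses poorly too. Even if that recollection is wrong, downstream enzymes and cell-cycle changes should persist for hours. You are asking how the treatment changes the subsequent response, which does not require constant p53, and your immunoblots will show its course.

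Arrest could leave treated wells with roughly half as many cells as controls by the end, enough to distort metabolite amounts per well, but your parallel counts address that. The baseline samples capture differences already present at withdrawal, while the glutamine-replete arms account for washing and fresh medium. Glutamine from the serum should contribute only tens of micromolar, against 4 mM in the replete condition. The drug's p53-independent effects would limit a claim about p53 itself, but they are part of the treatment you set out to study.

The risk of losing the series to this dosing schedule looks low, and I would go ahead as written.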